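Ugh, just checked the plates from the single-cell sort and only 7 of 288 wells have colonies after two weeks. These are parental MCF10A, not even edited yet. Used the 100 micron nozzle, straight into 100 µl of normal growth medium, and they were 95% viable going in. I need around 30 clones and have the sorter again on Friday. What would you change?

I'd change the medium first, since MCF10A cope poorly alone. Sort into 200 µl of half fresh, half conditioned medium, collected after 24 hours on subconfluent cells and 0.22 µm filtered. Start that now. Add fresh EGF to 20 ng/ml, plus 5 to 10 µM Y-27632 for the first few days.

On Friday, harvest at 50 to 70% confluence, sort promptly, and check alignment by depositing drops on a plate lid. Inspect some wells the next day: empty ones suggest missed drops, while rounded, dead cells suggest sort stress.

Sort 15 plates if you can, which gives about 35 clones even at your current rate. As backup, seed 100 to 200 unsorted cells in each of a few 10 cm dishes and pick colonies with cloning rings.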